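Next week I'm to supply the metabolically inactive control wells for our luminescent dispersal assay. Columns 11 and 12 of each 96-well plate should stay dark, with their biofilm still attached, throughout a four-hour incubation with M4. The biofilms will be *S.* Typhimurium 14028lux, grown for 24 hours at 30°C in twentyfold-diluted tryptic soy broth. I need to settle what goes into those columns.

The obvious first choice is the 0.05% sodium azide we put in antibodies, but that won't shut these biofilms down. I should expect about 6% (w/v) for 2 hours. Left in, that keeps the signal low for my four hours, spares the biomass and blocks dispersal by 80 µM M4.

I'll confirm it with a 0.5–10% series and untreated wells, read every 15 minutes. A lower dose qualifies only if it both abolishes the light and reversibly blocks M4. I'll add azide-removal wells, 5.4% sodium chloride wells and viable counts, following light throughout and staining against matched vehicle at 2 and 4 hours. Azide this strong is highly toxic, so it gets its own acid-free waste bottle and never goes down the sink.

Why do the light and the dispersal both stop? Most probably azide arrests respiration, and both need active cells. I can't yet rule out a role for the 0.92 M salt.

If the chloride wells behave normally, my columns get 6% azide from two hours before dosing onward. If they resemble the azide wells, I'll move to a low-salt inhibitor.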